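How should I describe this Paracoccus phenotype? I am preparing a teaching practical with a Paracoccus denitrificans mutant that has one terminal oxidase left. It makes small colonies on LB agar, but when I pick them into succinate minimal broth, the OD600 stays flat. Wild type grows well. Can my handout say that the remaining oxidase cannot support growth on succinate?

Your transfer changes two things together: rich medium becomes defined, and solid becomes liquid. Such a jump can stall an otherwise capable respiratory mutant. Solidify your succinate medium with 1.5% agar and restreak both strains on it once. Then inoculate broth at equal density from those plates and from LB. Growth only from minimal agar points to culture history, though sequencing should check for suppressors. Failure from both supports a defect in that broth. The precedent is one Bordetella bronchiseptica mutant, so test it in Paracoccus before writing the handout.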